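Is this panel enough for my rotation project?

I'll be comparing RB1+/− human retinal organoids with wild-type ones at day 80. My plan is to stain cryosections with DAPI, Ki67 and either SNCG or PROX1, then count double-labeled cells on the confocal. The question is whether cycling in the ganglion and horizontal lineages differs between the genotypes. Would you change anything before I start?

Your panel is fine. These pairings mislead in RB1-null organoids, where proliferating cone precursors express SNCG and PROX1 and get mistaken for neurons. Yours retain one working RB1 copy, and heterozygous organoids don't develop that excess of cycling SNCG+ and PROX1+ cells, so you have no need for an added cone channel.

Image both genotypes with identical settings, score them blind, and make sure that Ki67 and the lineage signal belong to one cell. Then calculate the Ki67+ fraction of each lineage per organoid and compare the groups as planned.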